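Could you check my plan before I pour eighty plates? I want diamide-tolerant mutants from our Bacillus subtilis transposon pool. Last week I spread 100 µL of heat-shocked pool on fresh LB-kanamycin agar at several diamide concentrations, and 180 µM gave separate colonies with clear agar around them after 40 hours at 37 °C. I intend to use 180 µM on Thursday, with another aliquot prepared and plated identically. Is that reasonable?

Yes, go ahead at 180 µM. Trouble arises when a plate dose is borrowed from broth, because diamide can prevent colony formation far below a concentration that only delays a liquid culture. Your dose came from agar, with the same library, heat shock, antibiotic and inoculum, so it already measures what you need and requires no reduction.

Pour the plates fresh, keep them away from light, and include diamide-free controls. Pick colonies at 16, 24 and 40 hours onto kanamycin plates without diamide, then retest each candidate against the parent.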